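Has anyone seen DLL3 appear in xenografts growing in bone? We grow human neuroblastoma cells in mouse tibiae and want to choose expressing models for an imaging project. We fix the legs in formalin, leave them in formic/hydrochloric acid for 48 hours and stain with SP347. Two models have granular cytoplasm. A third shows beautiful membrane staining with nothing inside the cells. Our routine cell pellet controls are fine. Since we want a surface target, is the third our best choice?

Hold the third model as "indeterminate, possible decalcification artefact" and proceed with the other two. Two days in that mixture can make DLL3-negative cells stain at the membrane with SP347, even after fixation. Although DLL3 reaches the cell surface, genuine staining is typically granular and cytoplasmic. Do not write the model off as negative either, since acid also weakens true signal.

To settle it, stain undecalcified tumour, ideally soft tissue extending from the same tibial lesion. More sections from the existing block will share its damage, and your pellets say nothing about acid they never encountered.

The evidence comes from a few cell lines, so check your own workflow. Put replicate negative, low and higher expressers through the full 48 hours, and compare them with matched material given only 24 hours in neutral buffered formalin. Have two people assess intensity and location. Rims on the treated negative expose the problem. For future legs, try formic acid/sodium formate at pH 2.2, confirming that negatives stay clean, low expressers remain visible, and patterns and scores hold.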